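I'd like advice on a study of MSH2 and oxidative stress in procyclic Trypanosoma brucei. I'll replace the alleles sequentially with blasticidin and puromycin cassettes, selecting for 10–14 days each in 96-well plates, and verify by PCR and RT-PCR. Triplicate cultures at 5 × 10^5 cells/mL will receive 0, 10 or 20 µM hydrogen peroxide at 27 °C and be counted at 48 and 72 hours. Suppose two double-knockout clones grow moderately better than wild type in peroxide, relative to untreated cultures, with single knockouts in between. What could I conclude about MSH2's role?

The knockouts differ from wild type in their history as well as their genotype. They will have survived two rounds of cloning and dozens of generations with reduced or absent MSH2. If MSH2 normally helps cope with oxidative damage, that is ample time for compensation, such as increased trypanothione-dependent peroxide removal. A modest increase could explain a moderate advantage at these doses. Normalising to untreated cultures cancels baseline growth, but not a defence that matters mainly under challenge. Two clones can adapt alike or inherit changes from one parent, and intermediate single knockouts fit partial adaptation as well as gene dosage.

A direct effect is also plausible: MSH2 may recognise oxidised bases and promote arrest or death, so its loss could allow growth despite damage. Cell counts cannot separate these explanations.

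The result would show only that lines established without MSH2 tolerate peroxide better. MSH2 could still normally be protective, with compensation reversing the apparent effect. Resolving this requires acute inducible depletion, re-expression in the knockouts, and similarly selected control clones, ideally with peroxide clearance measured. Resistance that appears promptly on depletion and reverses on re-expression would support a direct role, whereas resistance confined to established knockouts and persisting after re-expression would indicate adaptation.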